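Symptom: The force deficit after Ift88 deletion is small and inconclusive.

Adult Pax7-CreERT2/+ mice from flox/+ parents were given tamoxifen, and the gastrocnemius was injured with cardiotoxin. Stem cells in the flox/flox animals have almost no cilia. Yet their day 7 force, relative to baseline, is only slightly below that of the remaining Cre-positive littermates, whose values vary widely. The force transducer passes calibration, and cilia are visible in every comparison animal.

Likely cause: About two thirds of those remaining littermates should be flox/+. Losing a single Ift88 allele can impair stem cell ciliation and muscle repair, pulling the control mean toward the knockouts and widening its spread. Seeing some cilia does not exclude partial loss.

Remedy:

1. Split the comparison animals by genotype. This is the essential step.
2. Recalculate the knockout effect against Cre-positive, tamoxifen-treated +/+ mice alone, and show flox/+ mice as their own group.
3. If too few controls remain, plan for n ≈ 16(SD/difference)² per group, which gives 80% power at 5% significance. Breed about 8n pups when one parent carries a single Cre allele.

Confirmation: The size of the one-copy deficit is poorly established, so measure it in your colony. Stain about 20 uninjured fibers from each of at least four mice per genotype for PAX7, FOP and detyrosinated tubulin. Compare the percentage of stem cells bearing a ciliary shaft per mouse. Keep the groups apart even if a small sample shows no significant difference.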